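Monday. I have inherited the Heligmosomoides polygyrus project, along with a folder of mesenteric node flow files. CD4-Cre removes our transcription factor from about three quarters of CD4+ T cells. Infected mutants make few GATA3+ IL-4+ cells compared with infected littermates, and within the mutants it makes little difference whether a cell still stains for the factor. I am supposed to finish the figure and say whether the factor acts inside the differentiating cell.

I am tempted to write "extrinsic," but why are the factor-positive cells doing worse than littermate cells? Th2 cells feed their own differentiation with IL-4. If the deleted majority supplies little, the escapers could fail for lack of signal, and I would see this pattern even with a real intrinsic requirement. That mechanism is plausible but untested. I should also genotype sorted escapers, in case they have lost an allele.

What I need is mutant cells sitting in a working response. I will reconstitute irradiated CD45.1 hosts with half CD45.2 mutant and half CD45.1/CD45.2 wild-type marrow. The gene-sufficient fraction is one minus mutant share times deletion efficiency, so 1 − 0.5 × 0.75 gives 62.5%, up from 25%.

After at least eight weeks I will infect, gate out host cells and compare GATA3+ IL-4+ frequencies between donors, paired by mouse. Wild-type cells must respond well against control-only chimeras, or I will repeat with less mutant marrow. If factor-negative cells still lag beside responding neighbors, I can write "intrinsic." If they catch up, the cause was probably environmental.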